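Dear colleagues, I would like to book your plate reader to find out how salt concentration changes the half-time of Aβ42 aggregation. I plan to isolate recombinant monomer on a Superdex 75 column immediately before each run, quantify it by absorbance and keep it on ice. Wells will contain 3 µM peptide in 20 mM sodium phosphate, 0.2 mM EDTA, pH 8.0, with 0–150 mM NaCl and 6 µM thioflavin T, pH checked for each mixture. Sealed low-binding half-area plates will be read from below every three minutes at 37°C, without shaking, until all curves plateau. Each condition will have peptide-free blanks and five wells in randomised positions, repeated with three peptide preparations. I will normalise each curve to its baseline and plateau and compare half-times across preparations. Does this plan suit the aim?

Half-times of Aβ42 aggregation are informative only if every well starts as monomer and fluorescence follows fibril mass. The first concern is therefore contamination with seeds, since this peptide multiplies its fibrils efficiently through secondary nucleation. Recombinant material avoids the sequence impurities of synthetic batches, while gel filtration immediately before use removes existing aggregates, and storage on ice slows their return. The single tyrosine gives only modest absorbance, but a concentration error would affect all salt conditions within a preparation together and should preserve the trend.

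A second concern is that salt could change the reporter as well as the reaction. Thioflavin T is positively charged and the fibrils are negatively charged at pH 8.0, so screening may alter binding and brightness. However, normalising each curve to its own plateau removes a constant brightness factor. With 6 µM dye and 3 µM peptide, the signal should remain approximately proportional to fibril mass, and continuing to the plateau secures the endpoint that normalisation needs.

Salt could also act indirectly by shifting the phosphate equilibrium, introducing trace metals or promoting adsorption. The individual pH checks, EDTA and low-binding surfaces address these routes, while sealing limits concentration by evaporation. The buffer itself contributes roughly 55 to 60 mM ionic strength, so the series describes added NaCl above that background, which is consistent with the aim.

Finally, screening should accelerate aggregation, so the fastest curves might outrun the reader. At this concentration and without shaking, half-times would be expected, as a rough estimate, to range from tens of minutes to a few hours. Readings every three minutes should allow the midpoints to be interpolated, and the initial warming is shared across randomised positions.

None of these risks appears large enough to distort the comparison, because this peptide and these conditions meet the assumptions of the assay. The plan can go ahead as written, with high confidence that it will show how added salt changes the half-time.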